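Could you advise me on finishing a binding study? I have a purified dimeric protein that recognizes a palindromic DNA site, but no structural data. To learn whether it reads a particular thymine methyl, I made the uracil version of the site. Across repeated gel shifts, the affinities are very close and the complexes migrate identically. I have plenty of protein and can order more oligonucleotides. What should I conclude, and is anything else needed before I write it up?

So far, you can conclude only that uracil has little net effect on affinity. A local rearrangement might compensate for the missing methyl without changing migration. This concern comes from just one protein, so let the following experiments decide.

First, add the most informative pair, C:G and 5-methyl-C:G, alongside T:A and U:A. Use roughly 60 base pairs and modify a single half-site.

Second, determine all four Kd values in replicate, by competition if the complexes are unstable in gels. Evaluate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)] against your error. RT is 0.59 kcal/mol at 25 °C.

Third, label one strand at one end and run DNase I footprints on the thymine, uracil and methylcytosine sites, both unbound and saturated. Protection of the unmodified half confirms occupancy. Differences absent from the unbound lanes reveal an altered complex.

Report support for recognition if methylcytosine rescues binding with a normal pattern, though this does not prove contact. Call an important contact unlikely only if both comparisons show nothing, binding remains specific and the footprints agree.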